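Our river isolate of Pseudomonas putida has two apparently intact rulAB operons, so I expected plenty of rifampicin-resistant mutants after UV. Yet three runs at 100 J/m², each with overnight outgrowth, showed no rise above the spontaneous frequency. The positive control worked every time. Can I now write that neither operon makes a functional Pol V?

Not yet. Try much less UV first. Two operons do not ensure UV tolerance, and a dose your control withstands may kill this isolate's mutants. Run independent cultures at 0, 2, 5, 10, 20 and 100 J/m², checking survival before outgrowth in the dark. Express each median mutant frequency relative to the zero-dose median. These doses have only modest support, so drop further if the lowest is still harsh or works best. Your present result is inconclusive and says nothing reliable about either operon. If induction emerges, test their roles by deletion and complementation.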